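Mist an agar plate with oil, and halos appear around colonies that make surfactant. You might rank the strains by halo width. But width also records travel, and a strain with a modest halo can yield the most active extract, probably because its poorly soluble molecules stay put.

Now take RNA hairpins, ranked by how well they dim a fluorescent reporter carrying their target. Those aimed far from the fluorescent gene tend to look weaker, possibly because of how the long RNA folds. The mechanisms differ, but each ranking contains something nobody meant to rank.

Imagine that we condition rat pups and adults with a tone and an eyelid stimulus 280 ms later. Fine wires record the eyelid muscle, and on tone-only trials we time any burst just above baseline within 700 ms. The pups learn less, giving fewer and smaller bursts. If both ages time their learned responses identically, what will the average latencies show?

What have we let into this score? Our groups differ in how much signal they produce, and with less signal, stray events get more say in an average. So learning strength joins mobility and target position as an uninvited contributor. In mice, small random movements clear a 0.1 closure threshold and crowd a poor learner's record. I suspect that stray muscle bursts will do so too, dragging the pups' onsets and peaks toward 350 ms. We would announce immature timing where there was none.

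Check by running the detector between trials and plotting burst amplitude against latency. Contamination should appear as small bursts at all times. Build each trial's amplitude into the main models for onset and peak, allowing for session and repeated measures on each rat. Show the fit with and without it, and ask whether pups still differ from adults among large bursts of comparable size.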